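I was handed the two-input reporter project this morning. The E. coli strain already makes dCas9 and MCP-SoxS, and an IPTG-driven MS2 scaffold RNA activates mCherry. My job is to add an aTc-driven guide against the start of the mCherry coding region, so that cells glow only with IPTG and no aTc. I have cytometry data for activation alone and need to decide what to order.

My default would be a plain sgRNA, but it would probably beat the activator to dCas9, and mere leak could leave my cells dark. I will order the repressor on the identical MS2 scaffold instead. Sitting downstream of the promoter, it should silence mCherry whether or not SoxS comes along. Experience elsewhere is inconsistent, so I need to test all four inducer combinations and repeat them with a targetless repressor. In that control, aTc should leave activation alone. If only the targeting version is dim without aTc, I will suspect leak.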